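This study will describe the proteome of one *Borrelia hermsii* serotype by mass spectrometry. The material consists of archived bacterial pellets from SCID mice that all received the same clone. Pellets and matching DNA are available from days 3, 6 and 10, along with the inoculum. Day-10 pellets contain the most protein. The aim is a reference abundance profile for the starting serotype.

The primary analysis will use the earliest pellets with sufficient protein and verified serotype. We expect most day-10 samples to be mixed, because vmp gene conversion continues in hosts without antibodies. Finding abundant founder peptides would not exclude other serotypes.

Day 3 is the provisional choice. Its support comes from immunocompetent mice, and timing data are sparse, so we will type all three days before committing pellets.

For each sample, we will deep sequence the vmp expression locus alongside the inoculum. The estimated variant fraction will be nonfounder reads divided by all assigned reads, with the caveat that PCR bias can distort it. Our chosen limit for inclusion is 5 percent, and nothing will be pooled before passing.

Spectra will be searched against all known Vmp proteins of the strain, since a founder-only database would hide variants. An immunoblot will confirm the expected protein.

Samples above the limit will be reported separately as mixed populations. If too few qualify, we will seek earlier material or a recloned, retyped stock.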